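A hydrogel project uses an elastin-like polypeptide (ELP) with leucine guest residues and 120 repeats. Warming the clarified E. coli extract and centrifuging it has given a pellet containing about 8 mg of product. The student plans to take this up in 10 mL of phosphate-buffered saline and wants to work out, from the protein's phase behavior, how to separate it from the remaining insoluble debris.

Begin with what a centrifuge separates. Dissolved chains stay in the supernatant while large aggregates sediment, so a cold spin recovers the product that has come apart beforehand.

Let Ta be the assembly temperature on heating and Td the disassembly temperature on cooling. Hysteresis is H = Ta − Td. Redissolving therefore requires a buffer temperature below Ta − H. If Ta is 15 °C and H is 20 °C, even ice is too warm. Leucine ELPs of about 20 repeats can behave this way, especially above roughly 0.4 mg/mL, and need brief warming followed by bath sonication on ice.

Here the concentration is 8 mg ÷ 10 mL = 0.8 mg/mL, but the chain has 120 repeats. At that length and concentration, ordinary chilling reaches Td, so the usual procedure follows. Add the 10 mL ice-cold, mix gently until the pellet dissolves, spin cold, and keep the supernatant.

Findings on reversibility differ among laboratories, so confirm recovery by running both fractions on a gel.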